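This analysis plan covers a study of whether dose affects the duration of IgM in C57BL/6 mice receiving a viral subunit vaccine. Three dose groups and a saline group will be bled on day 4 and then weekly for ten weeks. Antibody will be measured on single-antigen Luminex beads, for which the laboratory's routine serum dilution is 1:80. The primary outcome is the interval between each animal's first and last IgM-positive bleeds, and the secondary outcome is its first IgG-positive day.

An analysis of routinely prepared serum could understate IgM duration by scoring weak bleeds at either end as negative. Active complement in unheated mouse serum lowers bead signals roughly two- to tenfold at 1:20. The routine 1:80 dilution recovers abundant IgG, but it leaves weak IgM undetected and weakens early IgG. A passing positive control will not be accepted as evidence against this, since strong sera stay positive despite suppression.

Sera will therefore be heated once at 56°C for 30 minutes and assayed at 1:20. Saline-group sera will receive identical treatment and provide separate IgM and IgG cutoffs. Historical unheated cutoffs will not be applied, because heating raises the thresholds.

As results differ between laboratories, a preliminary plate will carry early and late bleeds and saline negatives, each both heated at 1:20 and unheated at 1:80. The comparison will concern how clearly weak sera separate from negatives prepared the same way. If heating gives clearer separation, both outcomes will be calculated from heated samples alone in all dose groups.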